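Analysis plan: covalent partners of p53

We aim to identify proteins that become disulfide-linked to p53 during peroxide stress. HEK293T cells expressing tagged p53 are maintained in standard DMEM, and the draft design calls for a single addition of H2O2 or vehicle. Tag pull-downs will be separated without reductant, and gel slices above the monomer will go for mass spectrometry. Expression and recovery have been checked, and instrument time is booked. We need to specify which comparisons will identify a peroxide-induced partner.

The primary comparison will be H2O2 versus vehicle in cells both grown and treated in DMEM containing 1 g/L glucose. At the usual 4.5 g/L, a bolus can leave almost no p53 complexes to identify. Glucose probably sustains their removal by supplying NADPH, and moving cells into PBS just for exposure does not recover them.

A pilot will compare overnight adaptation with several days, since the time required is unknown. Each glucose level will then have vehicle, H2O2 and diamide arms, with diamide near 200 µM and initial harvests at 15 minutes. Comparing the vehicle arms will expose oxidation from glucose limitation itself.

Cells will receive 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, followed by lysis with 100 mM iodoacetamide. Candidates must be enriched in high-mass slices after peroxide and leave those slices in a reduced aliquot.

Support for the glucose effect is limited to blots of overexpressed p53 in one line, so we will analyze the media separately and report both concentrations. Absence in high glucose alone will be scored as inconclusive.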